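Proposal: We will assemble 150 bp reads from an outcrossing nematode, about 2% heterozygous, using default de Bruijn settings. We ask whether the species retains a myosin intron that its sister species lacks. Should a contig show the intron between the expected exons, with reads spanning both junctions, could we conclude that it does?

Review: I paused at assembling two dissimilar chromosome sets under a single setting. Such assemblies can shatter, gaining redundant fragments while losing real sequence, probably because alleles are built separately. That misleads anyone whose conclusion rests on how many times a sequence appears, or on its failing to appear. A claim about copy number would therefore need depth and heterozygosity checked by mapping the reads back.

Your claim, however, needs just one authentic occurrence. This assembly may well expand, but an intron represented three times still exists, and sequence lost elsewhere cannot undo the reads crossing its junctions. The positive result would support retention, and I recommend proceeding as written.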